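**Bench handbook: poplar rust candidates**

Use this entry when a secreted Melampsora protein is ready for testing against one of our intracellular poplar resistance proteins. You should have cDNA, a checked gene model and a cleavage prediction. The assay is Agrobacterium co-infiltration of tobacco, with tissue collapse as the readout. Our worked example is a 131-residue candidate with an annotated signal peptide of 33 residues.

1. Amplify from the native start through the stop, because this template supplies every construct.
2. Build proteins beginning at residues 1 and 34. Some effectors need their signal peptide removed, while others lose recognition at the predicted cut.
3. Add starts at 21, 26 and 31, giving every truncation an ATG. A prediction this long may overshoot, and a few residues can decide the outcome.
4. Test them together in one backbone, with and without the resistance gene, to exclude nonspecific damage. Keep the candidate if any version consistently causes collapse requiring that gene.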